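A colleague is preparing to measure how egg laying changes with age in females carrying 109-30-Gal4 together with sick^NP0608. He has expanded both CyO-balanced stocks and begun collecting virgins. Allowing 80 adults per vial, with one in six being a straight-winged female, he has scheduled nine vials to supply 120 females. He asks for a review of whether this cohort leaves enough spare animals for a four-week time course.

Most reviewers would first allow for deaths during aging and suggest a few more vials. That would leave the real fault untouched, because this cohort is unlikely to exist on day one. The 109-30-Gal4 insertion lies within *sickie* (*sick*) and does not complement the lethal allele sick^NP0608. He is crossing two mutants of one gene, and virtually every adult will be curly.

He should replace the nine vials with a small viability check. Finding no straight wings among n adults bounds their frequency at about 3/n with 95% confidence. The check is reasonable because neither counts nor a lethal stage were reported, although a stray survivor would not make an aging cohort practical.

To ask whether *sick* in these ovarian cells sustains egg laying, he should drive RNAi with 109-30-Gal4 and hold it off during development with temperature-sensitive Gal80. Control females need the same temperature shift and the same driver, so that both groups share its impaired *sick* copy. He can then size the cohort, including spares, from the new cross's observed yield.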